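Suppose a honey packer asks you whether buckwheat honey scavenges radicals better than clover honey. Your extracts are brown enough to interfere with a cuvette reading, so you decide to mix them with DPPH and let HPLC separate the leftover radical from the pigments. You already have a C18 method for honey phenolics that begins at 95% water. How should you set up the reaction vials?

Plan on about 2.5 mM DPPH in the vial, and confirm that choice before you use any honey. That sounds enormous if you learned the assay at 100 µM. But a water-rich separation itself turns radical into its reduced form, DPPH-H. You can lose the equivalent of a few tenths of a millimolar, and sometimes a whole millimolar. With the cuvette recipe, even your control might have no peak.

So make six methanolic solutions of DPPH alone, evenly spaced from 0.5 to 3 mM. Run them with the gradient and injection volume intended for the honey, leaving acid out of the eluent. For each, divide the radical's area at 517 nm by the area of DPPH-H, which comes out earlier, at 330 nm.

Now plot that ratio against concentration. You should see it rise and then flatten. Make sure the detector isn't simply saturated, and pick a concentration on the flat part. My suggested number has little evidence behind it across different columns, so your plot has the last word.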